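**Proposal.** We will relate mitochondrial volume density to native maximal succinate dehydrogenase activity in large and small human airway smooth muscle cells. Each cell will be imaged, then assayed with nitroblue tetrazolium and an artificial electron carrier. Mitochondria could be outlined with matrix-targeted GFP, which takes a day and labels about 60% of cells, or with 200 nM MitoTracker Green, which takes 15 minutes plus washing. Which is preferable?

**Review.** Either marker will occupy the organelle while you test its performance. A marker in that position can become an unacknowledged treatment, however healthy the cells look. Electrophysiologists face this when recording itself strengthens certain synapses, possibly by diluting a calcium buffer in the sending neuron.

Your equivalent of their pipette is the label, although the known error here has the opposite sign. With dye, you would probably understate capacity in both size classes.

MitoTracker Green at this exposure can inhibit the measured activity, regardless of washing or the carrier, whereas GFP does not detectably do so. Choose GFP, transduce for 24 hours at 37 °C, and withdraw serum for 48. Supporting data are sparse, so confirm agreement with unlabelled controls in 20–30 cells per group. Do not fill gaps with dye-stained dishes, as GFP and MitoTracker volume densities are not interchangeable.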